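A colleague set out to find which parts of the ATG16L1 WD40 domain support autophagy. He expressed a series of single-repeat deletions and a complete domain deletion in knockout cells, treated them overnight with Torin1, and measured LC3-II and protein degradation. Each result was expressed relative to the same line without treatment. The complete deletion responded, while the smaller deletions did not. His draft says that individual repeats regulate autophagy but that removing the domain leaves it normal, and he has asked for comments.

Withdraw the claims about individual repeats, and retest the complete deletion at early times and without stimulation.

The repeats fold together into a single ring. Deleting any one is expected to leave little lipidation, so the series cannot distinguish their functions. The remnant can even prevent FIP200 from binding a site that is still present. Misfolding or steric obstruction might explain this, but neither is proven.

The complete deletion may also be defective. Overnight treatment can mask a lag of several hours, and dividing by each line's untreated value removes any basal difference from view.

Revise the experiment as follows:

1. Build stable lines expressing similar amounts of full-length protein, the complete deletion and a representative repeat deletion. Run knockout cells alongside them. Make sure full-length rescue reproduces parental behavior, because overexpression can itself suppress autophagy.
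2. Harvest at 0, 1, 3, 6 and 12 hours of induction, plus 24 hours for Torin1. Early points expose a lag, and late points separate slow proteins from inactive ones.
3. Correct LC3-II for loading, then subtract the signal without bafilomycin from the signal with it at every point.
4. Give cells azidohomoalanine for 18 hours, allow a two-hour chase, and quantify the remaining label after another 12 hours. Compare the untreated lines with one another. Greater retention means weaker basal degradation.
5. Test FIP200, WIPI2 and ATG5 co-immunoprecipitation before and after induction. Losing either of the first two while keeping ATG5 points toward a recruitment defect.
6. Use K490A if the eventual aim is to distinguish single-membrane lipidation from canonical autophagy.

These expectations rest on narrow HeLa evidence, with binding data for only the repeat 2 deletion among the repeat mutants. Other groups find complete removal largely harmless, so let the new measurements determine what the draft says about these cells.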